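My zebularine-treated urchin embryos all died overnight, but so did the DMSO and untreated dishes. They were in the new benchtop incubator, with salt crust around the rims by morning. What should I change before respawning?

Your best bet is evaporation. A salt crust means the dishes lost water, and a shallow culture in a fan-driven incubator can become lethally salty overnight. With the untreated embryos dead too, this run tells you nothing about zebularine. If any water remains, check it on a refractometer against your starting seawater, which should be around 32 to 35 ppt.

Use lidded dishes filled at least a centimetre deep, and put them in a closed plastic box lined with wet paper towels, away from the fan. Leave plenty of air in the box. If you use multiwell plates, fill the spare wells with distilled water.

The other real suspect is temperature, since overheating would both kill the embryos and speed drying. Don't trust the new display, and confirm that the unit actually cools, because many benchtop models only heat. Aim for about 12 to 15 °C for Strongylocentrotus purpuratus, 18 °C for Paracentrotus lividus or 22 to 24 °C for Lytechinus variegatus.

Before spawning, do one overnight run with dishes of plain seawater in the humid box and a logger or min/max probe in water beside them. Weigh the dishes before and after. You want less than about 2% water loss, salinity within 1 ppt of where it started and temperature within a degree of your target.

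Once that passes, check for at least 90% fertilization, wash out the excess sperm and keep the embryos sparse, around 100 per mL or fewer. Put an untreated dish wherever you raised them successfully before, and look at both sets at first cleavage and before going home. If only the incubator set dies despite steady salinity and temperature, suspect fumes from the new unit, and wash the shelves, run it warm and empty, and air it for a few days. If both sets die, switch to fresh seawater, dishes that have never seen detergent or fixative, and different parents.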